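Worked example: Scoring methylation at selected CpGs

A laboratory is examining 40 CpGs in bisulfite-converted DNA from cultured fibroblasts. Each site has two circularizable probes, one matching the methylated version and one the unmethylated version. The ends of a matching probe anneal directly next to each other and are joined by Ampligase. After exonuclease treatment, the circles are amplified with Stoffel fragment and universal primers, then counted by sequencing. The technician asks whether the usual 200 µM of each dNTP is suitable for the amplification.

When a probe must copy a gap before closing, correct circles compete with empty and chimeric products, so faster synthesis does not guarantee better capture. With Stoffel fragment and Ampligase filling about 100 bases of converted DNA, more dNTP can mean fewer inserts. Such reactions are best started at 5–50 nM for 16 hours near 50 °C. Laboratories have had mixed results with this, so anyone filling gaps should check it with a sequenced titration.

In the present example, the probe ends are adjacent. Ligase alone makes the circle, and there is no insert to gain or lose. The polymerase and nucleotides arrive only after circle formation is complete, so they cannot influence which probes close.

The technician should therefore use 200 µM of each dNTP as usual. Amplification needs enough material for many rounds of copying, and a nanomolar supply would give little product. The ordinary controls apply: include no-ligase and no-template reactions, keep the cycle number modest, and calibrate the paired probe counts against methylated and unmethylated standards.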